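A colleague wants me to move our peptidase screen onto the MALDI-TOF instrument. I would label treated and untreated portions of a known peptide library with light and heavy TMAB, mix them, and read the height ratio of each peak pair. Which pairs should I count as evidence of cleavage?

I need the sequences before the ratios. Bench experience with carboxypeptidase D digests is that TMAB channels differ regardless of enzyme dose when a peptide carries Cys, Tyr or His. Changing instruments may not remove that, so I will swap light and heavy tags as a check. Omitting such peptides is serviceable, though it has not been shown to give better answers. I will omit even their unmodified peaks, compute 1 − (treated / untreated) for the other pairs, and record that the screen leaves those three residues untested.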